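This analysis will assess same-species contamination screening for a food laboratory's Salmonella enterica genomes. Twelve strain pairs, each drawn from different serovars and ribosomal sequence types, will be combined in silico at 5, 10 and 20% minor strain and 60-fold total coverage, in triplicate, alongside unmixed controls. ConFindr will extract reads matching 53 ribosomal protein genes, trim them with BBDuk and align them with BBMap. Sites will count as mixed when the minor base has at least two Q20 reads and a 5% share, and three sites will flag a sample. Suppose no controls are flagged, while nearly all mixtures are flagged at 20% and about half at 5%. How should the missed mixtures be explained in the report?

The missed mixtures should be reported as a detection limit: at 60-fold coverage, a 5% minor strain supplies too few reads to pass the calling thresholds reliably.

At that level, a site distinguishing the two strains will carry about three minor-strain reads on average, which sits exactly on the 5% cutoff. Random sampling will often leave it with two or fewer, and trimming and quality filtering will reduce usable depth further. Three sites must pass, and neighbouring sites often share reads, so they tend to fail together. At 20%, the expectation is about twelve minor reads per site, and almost every distinguishing site should pass.

Ribosomal protein genes are highly conserved, which raises the question of whether some pairs simply lack three distinguishing sites. Such a pair would be missed at every mixing ratio, however. The same twelve pairs are used throughout, and nearly all their mixtures are flagged at 20%, so they have enough sites to be detected. This is also what would be expected of different serovars compared across roughly 20 kilobases. Pairs with more differences will have better odds at 5%, but a shortage below the three-site minimum cannot account for the fall to half.

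The report will give the proportion flagged at each of the three levels, broken down by pair, together with the absence of flags in the unmixed controls. It will state that, for mixtures of different serovars at this coverage, screening detects nearly all contamination at 20% and about half at 5%, with the 10% result showing how quickly sensitivity recovers. An unflagged genome should therefore be described as having no contamination detected, with the understanding that a minor strain near or below 5% can be missed.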